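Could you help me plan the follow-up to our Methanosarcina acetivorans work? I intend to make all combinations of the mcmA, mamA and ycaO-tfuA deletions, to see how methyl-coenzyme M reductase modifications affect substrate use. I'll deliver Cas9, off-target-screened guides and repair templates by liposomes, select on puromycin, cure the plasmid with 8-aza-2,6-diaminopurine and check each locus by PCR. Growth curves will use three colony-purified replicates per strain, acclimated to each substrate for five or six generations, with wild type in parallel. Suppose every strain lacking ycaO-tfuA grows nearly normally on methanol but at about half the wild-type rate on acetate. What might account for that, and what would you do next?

Besides their deletions, your mutants differ from wild type in having undergone transformation, selection and curing, so they could carry suppressors, which colonies from one transformant would share. However, suppressors would tend to shrink the acetate defect, and hiding a methanol defect would require similar compensation in all four ycaO-tfuA genotypes. That is unlikely unless they share one edited ancestor, and sequencing would cheaply check it. The hpt deletion needed for counterselection cancels out provided your wild type is the editing parent. Acclimation dilutes protein from the previous substrate roughly 30- to 60-fold, so carryover is unlikely to explain a sustained halving of growth rate.

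The likeliest explanation is loss of the thioglycine that YcaO and TfuA install near the reductase's active site, making the enzyme less stable or less effective. Acetate provides much less energy than methanol, so an impairment tolerated on methanol could become limiting. The consistent pattern suggests that neither other modification is needed for this effect.

Next, I would restore ycaO-tfuA and look for rescue on acetate. Then compare reductase abundance, thermal stability and methane production by cell suspensions from both substrates. Less enzyme would point to stability or expression, while normal amounts with slower methane production would favor impaired catalysis or activation.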